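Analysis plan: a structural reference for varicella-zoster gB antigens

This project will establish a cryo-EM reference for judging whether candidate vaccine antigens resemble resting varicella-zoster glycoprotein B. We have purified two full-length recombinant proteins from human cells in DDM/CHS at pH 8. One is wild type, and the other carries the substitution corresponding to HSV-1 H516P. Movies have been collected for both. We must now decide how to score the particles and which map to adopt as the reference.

Each particle image captures one trimer frozen in one conformation, and the construct influences how often each conformation occurs. Closed and primed trimers both look compact, so a simple prefusion score would pool them. In HSV-1, H516P selects the kinked, primed form, probably because both closed and postfusion gB need straight central helices. Our mutant could thus score best while containing no closed trimers.

We will process wild type first. In each dataset, we will count postfusion rods, which aggregation may deplete, and subclassify the remainder in three dimensions. Straight, bundled helices beneath a sealed apex will define closed classes. Splayed, kinked tips and a less ordered tethering helix will define primed classes. Closed wild type will supply the reference.

If that class is scarce, we will test a proline-free disulfide at positions aligned with HSV-1 S392C/A527C and inspect it for distortion. Varicella-zoster gB appears to retain the tether, but only our counts can show whether it behaves similarly. Neither state is known to be the better immunogen.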